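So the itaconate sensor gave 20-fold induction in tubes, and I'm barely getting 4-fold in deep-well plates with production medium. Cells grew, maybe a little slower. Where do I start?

Start by crossing the two things you changed: run the original and production media in both tubes and deep wells, from one preculture, with zero and saturating itaconate. My first bet is the medium, with oxygen limitation close behind, and this separates them in a day.

Meanwhile, look at your existing values after subtracting medium and nonfluorescent cell backgrounds. Did the uninduced signal rise, or the induced signal fall? A higher baseline suggests autofluorescence or, if this strain produces itaconate, self-induction. Putting the sensor in a nonproducer will settle that.

If the induced signal falls in production medium in both vessels, check pH at induction and harvest. Itaconate entry can depend strongly on pH, so a well-buffered neutral medium may need a higher dose than one that acidifies. Use a neutralised stock, match the medium pH and repeat the titration. If more itaconate restores the maximum, uptake is the likely limit. If the plateau stays low, suspect glucose repression or nutrient limitation, and try glycerol or slow glucose release, or restore the limiting nutrient.

If the loss follows the plate, improve aeration, since fluorescent proteins need oxygen to mature and slower growth fits a shortage. Try 300 to 500 µL in 2 mL square wells with a breathable seal, at 800 to 1,000 rpm on a 3 mm orbit or about 300 rpm on a 50 mm orbit. For a quick check, shake an induced sample in PBS with a translation inhibitor for an hour or two. An immediate gain points to pH or optical quenching, while a gradual gain points to unfinished maturation.

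Compare at matched growth phase and take a later reading too, since slower cultures may simply be behind. If the production medium has to stay, recalibrate in it. A tight 4-fold response is enough for screening, provided your expected titres fall on the rising part of the curve.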